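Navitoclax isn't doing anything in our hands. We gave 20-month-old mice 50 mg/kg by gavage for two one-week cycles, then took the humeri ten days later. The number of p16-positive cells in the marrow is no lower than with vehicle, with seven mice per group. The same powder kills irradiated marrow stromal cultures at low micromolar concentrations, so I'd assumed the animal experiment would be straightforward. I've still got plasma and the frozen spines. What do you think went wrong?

Most likely, your count is dominated by cells that navitoclax doesn't clear. Many p16-positive cells in old marrow are myeloid cells or lymphocytes, so losing a small stromal subset would barely register. Naturally aged stroma may also be less sensitive than irradiated cultures, and mouse p16 antibodies are notoriously unreliable.

Start with the spines. Try Cdkn2a RNAscope with Lepr or Cxcl12 and a haematopoietic marker, or p16-specific qPCR if morphology is poor, and check your antibody on knockout tissue. A fall confined to stroma would mean the drug worked.

Poor exposure comes next. Your dose is standard, but navitoclax is very insoluble, and the cultures only validate the powder. The usual vehicle is 10% ethanol, 30% PEG 400 and 60% Phosal 50 PG. Plasma taken ten days after dosing can't settle this because the drug will have cleared. That gap could also have allowed positive cells to return.

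Before repeating, dose three or four mice per group and count platelets 6 to 24 hours after the first dose. If they don't fall sharply, fix the formulation. If they do, finish the cycle and harvest within two days. Depletion then suggests rebound in your original experiment, while no change would send me to dasatinib plus quercetin or genetic clearance. Include micro-CT, since navitoclax has caused trabecular bone loss in aged mice.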